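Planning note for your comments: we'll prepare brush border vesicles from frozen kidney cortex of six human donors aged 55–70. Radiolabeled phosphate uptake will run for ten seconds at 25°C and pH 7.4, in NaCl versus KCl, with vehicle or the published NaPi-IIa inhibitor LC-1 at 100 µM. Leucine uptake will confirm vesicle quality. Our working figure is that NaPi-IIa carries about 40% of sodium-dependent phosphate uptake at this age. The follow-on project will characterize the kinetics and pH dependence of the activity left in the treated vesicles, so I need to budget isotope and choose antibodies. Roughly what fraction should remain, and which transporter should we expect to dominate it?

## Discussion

Simple subtraction gives 60% remaining, presumably mostly NaPi-IIc, but that requires the preparation to preserve the transporter mix and LC-1 to remove only NaPi-IIa.

Freezing and vesicle isolation will cost some activity, though I see no strong reason for them to favour one apical phosphate transporter, and leucine uptake will expose leaky vesicles. The KCl comparison removes sodium-independent uptake and binding, and ten seconds should be reasonably near the initial rate. At pH 7.4 most phosphate is divalent, which suits NaPi-IIa and NaPi-IIc, whereas the PiT transporters prefer the monovalent form. Most of your vehicle signal should therefore pass through the two type II carriers.

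Then the inhibitor arrives at 100 µM, with no serum protein to bind it. I do not know LC-1's selectivity profile reliably, but that is a high concentration, and NaPi-IIc is a close relative of its intended target. Even a compound with a hundredfold preference could block both if its potency against NaPi-IIa is well below micromolar. Limited solubility or partitioning into membranes might lower the free concentration, but I would not rely on that to spare NaPi-IIc. If both are blocked, your follow-on project would be studying a small, PiT-like residue, and the inhibited fraction would overstate NaPi-IIa's contribution even if your 40% figure is correct.

My expectation, held with moderate confidence, is that substantially less than 60% will remain. Budget isotope for roughly 10 to 20% of sodium-dependent uptake, treating that as a planning estimate, with PiT-2 (SLC20A2) the likeliest dominant carrier and first antibody choice. Before ordering, run an LC-1 concentration series up to 100 µM against expressed human NaPi-IIc. Only if that transporter is spared would I return to 60% and a NaPi-IIc antibody.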